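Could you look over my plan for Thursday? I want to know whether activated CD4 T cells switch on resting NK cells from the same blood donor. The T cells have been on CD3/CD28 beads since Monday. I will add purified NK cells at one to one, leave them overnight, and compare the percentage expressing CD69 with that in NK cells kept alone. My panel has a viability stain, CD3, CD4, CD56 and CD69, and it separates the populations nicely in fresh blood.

Label the NK cells with a tracking dye before they meet the T cells, and use that dye to identify them. NK cells can acquire CD3 from activated T cells and stain dimly for CD4. A CD3-negative gate may discard anywhere from a few percent to two fifths of them, only in the mixed wells. These are probably the cells that made contact, so you would probably understate CD69 induction.

1. Check purity, because stray T cells will also take up dye.
2. Incubate the NK cells in 5 µM CFSE for 10–15 minutes at room temperature, quench, and wash thoroughly. Keep antibodies out of the FITC channel.
3. Divide this batch between NK-only and mixed wells. Include unlabelled NK cells and unlabelled T-only wells as controls.
4. Harvest with EDTA and pipetting, then stain.
5. Gate live singlets, then CFSE-positive cells. Confirm CD56, and keep CD3-positive and CD4-dim events.

The CD69 bias is inferred, and your overnight loss needs measuring, so report for each donor the fraction that a CD3−CD4− gate would have excluded.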